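A measure that responds to two things flatters any sample rich in the irrelevant one. When gene delivery is scored by counting fluorescent cells, a brighter reporter yields more positives without any more DNA getting in. The probable reason is that fewer faint cells are lost in the natural glow.

When protein binding is scored by how slowly a fluorescent probe rotates, an extract full of nucleic acids reads high even with no target present. Greater viscosity is probably responsible, and the offset passes for binding.

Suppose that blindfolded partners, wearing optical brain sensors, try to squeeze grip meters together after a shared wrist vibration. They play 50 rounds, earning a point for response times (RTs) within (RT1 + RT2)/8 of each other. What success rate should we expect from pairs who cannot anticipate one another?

Agreement between two outputs can come from a common trigger, which lifts the score without any interaction.

- Points match the cell count and the rotation reading.
- Anticipation matches delivery and binding.
- The likeness of rapid reactions matches brightness and nucleic acid content.

Success could therefore be misleadingly high. In theory, independent racers averaging 300 ms, with a standard deviation of 40 ms, win about 80% of rounds.

Racing can win without coordination, but labs report varying results, so check your grip meters with pairs told to race. To discourage it, calculate the margin using (exp(RT) − 1)/2.5 in place of each RT below 1.6 s, in seconds, leaving the gap alone. This smooth narrowing cuts the theoretical rate to about 46%. Tell players that haste makes the game harder, and reveal neither formula nor breakpoint.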